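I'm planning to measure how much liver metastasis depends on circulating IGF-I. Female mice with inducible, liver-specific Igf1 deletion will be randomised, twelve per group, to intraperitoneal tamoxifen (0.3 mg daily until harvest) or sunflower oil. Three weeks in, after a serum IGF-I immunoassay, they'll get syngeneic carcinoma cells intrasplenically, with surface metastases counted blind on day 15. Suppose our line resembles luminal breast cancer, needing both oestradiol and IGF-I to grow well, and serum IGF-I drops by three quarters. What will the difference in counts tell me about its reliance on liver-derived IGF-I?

I start with what a surface count responds to: cells surviving in the liver and growing to visible size by day 15. Anything that slows their growth lowers it. Here only the deletion group gets tamoxifen, and dosing continues throughout tumour growth. Tamoxifen and its metabolites antagonise the oestrogen receptor, which this line depends on.

Could the dose be too small to matter? I make 0.3 mg roughly 15 mg/kg daily, well within the range that suppresses oestrogen-dependent tumours in mice. So if liver-derived IGF-I were irrelevant, I would still expect fewer metastases, possibly far fewer. The immunoassay confirms that IGF-I fell, but cannot assign the tumour response to that fall.

I therefore expect lower counts with tamoxifen, but the difference won't tell you how much the line relies on liver-derived IGF-I, because both required signals are being removed together. I would give a short tamoxifen course to both Cre-positive and Cre-negative floxed littermates, allow roughly four weeks or more for washout, and confirm low IGF-I before injecting cells. The deletion persists after the drug clears. Simply giving both groups continuous tamoxifen could suppress growth enough to hide an IGF-I effect.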